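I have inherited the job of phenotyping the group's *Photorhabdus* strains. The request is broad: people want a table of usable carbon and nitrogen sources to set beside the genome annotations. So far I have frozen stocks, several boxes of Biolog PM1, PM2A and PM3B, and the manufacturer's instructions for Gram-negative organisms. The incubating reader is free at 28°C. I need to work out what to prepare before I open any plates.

My biggest decision is what to suspend the cells in. The instructions specify IF-0a, but that is reported to hold back growth and respiration in this genus. I could end up questioning good annotations because of falsely blank wells. I should replace the fluid before trying to enrich it.

I'll make sterile M9 with the ammonium left out: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8. Dye Mix A goes in at 1×. I don't need vitamins at this temperature.

I can't count on inorganic nitrogen either, since tested strains don't use it. My carbon mix therefore gets 0.05% w/v Casamino Acids. My nitrogen mix gets 20 mM D-mannose and no amino acids.

How far do I trust this? It rests on very few strains, and I don't know how strong the inhibition is. I'll first put M9 and IF-0a side by side, with both supplements and matching dye and cell density. If IF-0a is paler, the base is implicated. I'll also try a range of Casamino Acids levels with and without mannose, keeping the lowest that gives a strong signal and little background. Glutamine versus no nitrogen will check the other mix.

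For the full run, I'll grow colonies on LB agar for 48 hours and swab them into each mix to 85% transmittance. Then comes a further hundredfold dilution, with 0.12 mL made up to 12 mL per plate. Neither that density nor mannose is proven best, but both are workable starting points. I'll fill triplicate plates at 100 µL per well and collect readings every 15 minutes for 48 hours.

A compound earns a plus only if its curves reliably clear the plate's negative control. I'll label the table as respiration, since I won't have measured growth.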